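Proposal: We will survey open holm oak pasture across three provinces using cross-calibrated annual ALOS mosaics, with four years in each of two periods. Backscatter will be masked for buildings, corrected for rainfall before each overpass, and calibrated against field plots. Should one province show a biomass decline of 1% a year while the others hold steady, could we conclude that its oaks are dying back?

Review: The applicants would apply a physical correction to a finished product, built by others from separate observations. Such a correction assumes that the differences between observations still reflect their original cause. Processing can weaken that relation while leaving some of the differences behind.

The observations here are satellite paths, each wide enough to cover much of a province. An early pass over wet ground would raise that province's baseline and mimic decline. The proposed result could therefore send pathologists to healthy trees, and would not establish dieback.

Stripes in ALOS mosaics of dry woodland can follow soil moisture only weakly, probably in part because of the provider's own adjustments. I suspect the same in oak pasture, and ask the applicants to see whether the corrected decline ends at path boundaries. If so, they should find the offending acquisitions from the change data. That means mapping all 16 early–late pairs and dividing each by path combination. In moving windows of about 240 by 90 km, flag segments whose change quartiles, or share of wooded pixels above the overall median change, fall outside the local 10th–90th percentiles. Mask areas flagged in over half their windows, then weight each year by its remaining pairs when compositing.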